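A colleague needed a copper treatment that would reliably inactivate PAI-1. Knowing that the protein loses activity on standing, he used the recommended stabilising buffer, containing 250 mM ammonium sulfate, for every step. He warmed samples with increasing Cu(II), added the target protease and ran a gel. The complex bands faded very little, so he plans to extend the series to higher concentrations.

Change the buffer before extending the series. High ammonium sulfate keeps PAI-1 active, but it also shields it from copper. For 30 minutes at 37 °C, expect half the activity to go at around 150 µM Cu(II) in 100 mM salt, whereas 250 mM demands more than 1000 µM.

Reserve the stabilising buffer for cold storage. Immediately before treatment, exchange or dilute to 100 mM ammonium sulfate, then repeat the series against an equally incubated copper-free control. Run the original buffer alongside to verify that lowering the salt restores the response.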